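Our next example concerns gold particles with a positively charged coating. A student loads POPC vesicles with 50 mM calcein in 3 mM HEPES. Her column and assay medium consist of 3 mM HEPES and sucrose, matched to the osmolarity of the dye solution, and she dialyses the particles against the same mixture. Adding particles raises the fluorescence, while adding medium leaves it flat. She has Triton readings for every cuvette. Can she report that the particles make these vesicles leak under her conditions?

Recall when a flat blank can mislead us. People usually balance calcein with roughly 100 mM NaCl, and citrate-stabilised gold can cause leakage in that saline while causing almost none in low salt. The blank contains only one of the two necessary ingredients, so the particles get all the blame.

Now look at what is in her cuvette. The osmolyte is sucrose, the buffer is dilute, and the particles arrive in that same solution. There is no added NaCl for them to cooperate with. Her ordinary comparison against the blank answers her question, and she needs no second medium to support it.

So we proceed as usual. First, confirm that sample and blank came from the same vesicle batch and received equal volumes, and note the particle-to-lipid ratio.

Second, choose a time point and read off the sample fluorescence, F, and the blank fluorescence, Fblank. Take FTriton from the lysed sample, allowing for any dilution by the detergent.

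Third, calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank). A signal halfway between the blank and the lysed value corresponds to fifty per cent. Do this along the whole trace, and show the spread between replicates.

Fourth, make the routine optical check by adding the same dose of particles to free calcein. If the signal hardly changes, no quenching correction is needed.

Finally, write the result with its conditions. These particles cause calcein release from POPC vesicles in buffered sucrose, at the stated dose and pH.

That statement does not tell us how the membrane opens. To discuss binding or aggregation, she would want electron microscopy, light scattering and the plasmon peak, and a claim about cells would need experiments on cells. But she asked whether her particles make these vesicles leak in this medium, and the answer is yes.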